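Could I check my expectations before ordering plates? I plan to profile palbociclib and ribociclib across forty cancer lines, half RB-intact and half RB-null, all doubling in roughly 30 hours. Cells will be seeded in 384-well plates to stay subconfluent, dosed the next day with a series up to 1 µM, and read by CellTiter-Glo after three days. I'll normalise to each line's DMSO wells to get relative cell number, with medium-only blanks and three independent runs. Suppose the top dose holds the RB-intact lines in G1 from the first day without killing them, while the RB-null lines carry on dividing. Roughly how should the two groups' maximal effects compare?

The detail that stops me is pairing CDK4/6 inhibitors with an ATP readout. These drugs block division, but arrested cells keep growing, accumulating protein, mitochondria and ATP. Is that enough to matter over three days?

Your controls manage about 2.4 doublings, or roughly a fivefold increase. Allowing for some division before arrest, RB-intact lines should end at roughly 20–35% of DMSO by cell count, against nearly 100% for RB-null lines. But if each arrested cell holds two to three times as much ATP, which is plausible, a true 30% reads as 60–90%. That erases much of your separation. It happens specifically in treated, responsive cells, so DMSO normalisation and replication won't remove it.

I'd therefore expect CellTiter-Glo to show weak maximal effects in the RB-intact group, with many lines never reaching 50% inhibition and some overlapping the RB-null group despite complete arrest. Order imaging plates and count stained nuclei instead, including a plate fixed at dosing. That should reveal the large difference you're expecting.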